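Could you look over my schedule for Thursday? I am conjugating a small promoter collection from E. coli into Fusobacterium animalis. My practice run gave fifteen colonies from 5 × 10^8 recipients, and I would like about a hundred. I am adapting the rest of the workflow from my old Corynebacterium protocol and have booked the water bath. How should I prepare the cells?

The customary boost is to heat-shock the recipient, but 42°C is unlikely to help F. animalis. Instead, suspend the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash it before adding donor. You may get around four times the efficiency. Your present rate, 3 × 10^-8, is normal, so scale up too: about 3.5 billion recipients should give around a hundred colonies even without that gain. Support for ethanol is limited to one strain, so check survival and total colonies against untreated portions of replicate cultures.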